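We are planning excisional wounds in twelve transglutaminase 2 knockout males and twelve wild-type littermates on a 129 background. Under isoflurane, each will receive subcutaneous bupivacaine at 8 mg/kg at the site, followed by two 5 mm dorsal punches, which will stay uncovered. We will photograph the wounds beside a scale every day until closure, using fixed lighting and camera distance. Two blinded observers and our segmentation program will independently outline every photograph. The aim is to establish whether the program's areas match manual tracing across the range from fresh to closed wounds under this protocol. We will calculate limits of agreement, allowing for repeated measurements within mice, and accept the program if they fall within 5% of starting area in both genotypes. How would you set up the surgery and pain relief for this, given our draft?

Bupivacaine will cover the punches and the first few hours, but two open wounds will hurt for longer than that, and isoflurane leaves no pain relief after waking. Your draft therefore has a gap through the first night and the next day or two. More local anaesthetic cannot fill it, because 8 mg/kg is already at the usual upper limit. For a 25 g mouse, that is 80 microlitres of 0.25% solution in total across both sites.

The usual reason for hesitating over systemic drugs is that anti-inflammatories and opioids can alter healing. Transglutaminase 2 participates in inflammation and matrix repair, so a drug might even affect the genotypes differently. Would that damage your result? You are comparing a program with two observers on the same photograph. If a wound closes a day later, all three see the same larger wound, and because you photograph until closure, you still cover the full range of sizes.

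To mislead you, analgesia would have to make the images unrepresentatively easy or hard to outline. A short course might reduce redness a little, but you will still have fresh edges, scabs, contraction and new epithelium, and the validation will apply to the protocol you actually use. Dressings or topical gels could add glare or hide margins, whereas a systemic drug puts nothing on the wound. I can find no scientific reason here to leave the pain untreated.

I would keep the isoflurane and bupivacaine, allowing several minutes for the block, with routine warming, eye lubricant and aseptic preparation. Add meloxicam at 5 mg/kg subcutaneously before surgery, away from the wound sites, and continue it for two to three days in both genotypes, agreeing the interval with your veterinarian. Score pain twice daily during that period, with buprenorphine available for any mouse that needs more. I am less certain that meloxicam will suffice for every animal than that it will leave your comparison valid. The photography and analysis can stay as drafted.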